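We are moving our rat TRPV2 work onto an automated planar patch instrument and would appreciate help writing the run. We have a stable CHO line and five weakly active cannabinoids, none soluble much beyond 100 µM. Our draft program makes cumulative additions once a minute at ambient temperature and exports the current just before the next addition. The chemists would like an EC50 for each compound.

Start with temperature control, because your draft will probably export small currents that are still developing. You need a brief hot stimulus to sensitize the channels and sustained warmth to make them respond quickly enough. Sensitization alone may leave them unsettled for minutes.

1. Verify that the instrument can deliver about 60 °C briefly at the cells. If it cannot, use a manual rig with fast heated perfusion.
2. Establish whole-cell access in calcium-free solutions. Before any compound arrives, ramp once to about 60 °C at 5 °C/s, holding at −70 mV. Accept sites showing steep activation around 55 °C.
3. Keep the chip and every added solution at 42 °C thereafter, and acquire a new baseline.
4. Replace the one-minute timer with intervals long enough for each response to flatten.
5. Subtract that baseline and make Hill fits, flagging unsaturated curves as unresolved.

Include equally heated vehicle sites and parental cells to expose drift and seal leak. The evidence behind these settings is narrow, and 42 °C is not a proven optimum, so inspect time courses for every compound. Label the EC50s as apparent values for heat-primed channels at 42 °C.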